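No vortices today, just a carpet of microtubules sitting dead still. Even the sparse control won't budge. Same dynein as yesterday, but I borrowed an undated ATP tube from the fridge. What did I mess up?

My bet is the borrowed ATP. Without usable ATP, dynein binds microtubules in rigor, which gives exactly that frozen carpet, and the stalled sparse control rules out crowding. The tube could be hydrolysed, more dilute than you assumed, or never neutralised.

Flow fresh motility buffer with 1 to 2 mM Mg-ATP from a trusted frozen aliquot into the sparse chamber, keeping the taxol in. If gliding starts within a minute or two, you have your answer. If that chamber has been sitting for hours, make a new one.

If nothing moves, remake the buffer, checking the pH and that it contains a few mM magnesium. After that, suspect the dynein, especially if yesterday's aliquot was refrozen or left in the fridge, since a few dead heads can pin everything down. Thaw a new one and repeat yesterday's coating and blocking. If movement is still jerky, pellet the dead motors with microtubules in the presence of ATP and use the supernatant. Go back to high density once the sparse control runs at its usual speed.

For next time, make 100 mM ATP, bring it to pH 7 with NaOH, and freeze dated single-use aliquots. A regenerating system, such as 2 mM PEP with pyruvate kinase, also helps on long vortex runs because accumulating ADP slows dynein.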